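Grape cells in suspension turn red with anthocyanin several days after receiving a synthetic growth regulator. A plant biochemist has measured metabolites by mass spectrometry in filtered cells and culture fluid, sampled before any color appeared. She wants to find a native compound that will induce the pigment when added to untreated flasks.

Let C be a metabolite's cellular concentration, S its supply by synthesis and uptake, and k and e its consumption and export rate constants. Then dC/dt = S − (k + e)C, giving C = S/(k + e) at steady state.

Raising e lowers C while increasing the outward flux, eS/(k + e). An increasingly released signal can therefore register as a loss, so retain both directions.

If fluid volume is a hundred times cell volume, released material is diluted a hundredfold and may escape peak picking. Hence integrate raw fluid data at each candidate's mass and retention time without a threshold, rewarding rises and never penalizing nondetection.

Next, write the regulator's effect as Δ = P + N, its pigment-linked and unrelated parts. An inactive relative that reaches the target approximates N. Large Δ therefore says little. Rank first the metabolites where, by ANOVA and Tukey's test, the regulator differs from relative and vehicle, and the relative resembles vehicle. Exclude medium ingredients.

Lower S or higher k also reduces C, and experimental support is scant. Test the exact candidates across doses for pigment and viability.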